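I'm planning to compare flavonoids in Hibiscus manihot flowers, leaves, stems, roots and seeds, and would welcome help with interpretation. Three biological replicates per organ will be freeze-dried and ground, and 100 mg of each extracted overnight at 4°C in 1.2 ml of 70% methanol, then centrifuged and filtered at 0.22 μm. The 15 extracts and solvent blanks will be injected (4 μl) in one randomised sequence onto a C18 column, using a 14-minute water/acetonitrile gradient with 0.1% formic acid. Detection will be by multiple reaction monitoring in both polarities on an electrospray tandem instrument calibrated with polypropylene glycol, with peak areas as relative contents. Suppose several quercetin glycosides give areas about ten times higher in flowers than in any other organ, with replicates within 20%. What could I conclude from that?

What I actually measure is the number of ions with a chosen precursor and fragment mass at a given retention time. That depends on the amount extracted and how efficiently it ionises. Comparing the same compound across organs cancels its intrinsic response, but each organ brings different co-eluting material, and neither polypropylene glycol calibration nor solvent blanks correct for that.

So I imagine that flowers have no enrichment at all. To get this result, leaves, stems, roots and seeds would each have to lose about 90% of their signal relative to flowers, through suppression or poor recovery, across several peaks. Tight replicates wouldn't exclude this, since matrix effects are reproducible. However, these glycosides extract well from dry powder into 70% methanol and elute after most salts and sugars and before most lipids. I would roughly expect biases of tens of percent, perhaps twofold. If the flower extracts are concentrated enough to saturate the source or detector, that would make the difference look smaller than it is.

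Could something else give the same signal? Isomers such as hyperoside and isoquercitrin share transitions and may overlap on a short gradient, while larger glycosides can lose sugars in the source and mimic smaller ones. That could put the wrong name on a peak, but the signal would generally still come from a quercetin glycoside. Unrelated compounds mimicking several of them at once seems unlikely.

I would conclude that these quercetin glycosides are substantially more abundant per unit dry weight in flowers than in the other organs sampled, by roughly an order of magnitude. I would report the tenfold figure as a peak-area ratio and treat specific isomer names as provisional until matched to standards. The areas don't give absolute concentrations or rank different compounds against one another, but the enrichment in flowers is a sound reading.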